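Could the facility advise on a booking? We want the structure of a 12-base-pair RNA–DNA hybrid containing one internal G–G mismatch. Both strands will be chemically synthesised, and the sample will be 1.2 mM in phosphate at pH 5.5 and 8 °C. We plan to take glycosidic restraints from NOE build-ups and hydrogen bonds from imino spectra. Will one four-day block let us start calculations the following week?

The timetable depends on whether every intensity can be treated as a distance, including those from a pair with two ways of fitting into the helix. Switching between arrangements can broaden resonances until even a short contact looks faint, and repeating the measurement only reproduces the misleading value.

In RNA and DNA duplexes, opposed guanines often take turns being syn. That is only a suspicion for your hybrid, whose unequal strands may favour one orientation. If it happens, though, you could restrain both bases as anti and spend the week refining the wrong pair. Two upfield iminos could add a false hydrogen bond, since an unbonded one can survive in your cold, acidic buffer.

We suggest two bookings, with calculations after the second. Use the first for the unmodified hybrid, looking for broad aromatic peaks and extra iminos from the neighbouring pairs. Provisionally read weak H1′–H8 NOEs and two upfield iminos as a Hoogsteen pair exchanging between syn–anti and anti–syn, with one imino bonded and one exposed.

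Meanwhile, order the RNA strand with N1-methylguanosine at the mismatch. In the second booking we'll measure its C8 shift, which should lie roughly 4 ppm downfield of the anti guanines if it is trapped syn, and look for an H1′–H8 NOE approaching the cytosine H5–H6 reference. We'll also compare iminos, because widespread shifts would mean that the analogue may not represent your hybrid. If those checks pass, calculate each orientation separately, leaving broadened peaks out of the distance list.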